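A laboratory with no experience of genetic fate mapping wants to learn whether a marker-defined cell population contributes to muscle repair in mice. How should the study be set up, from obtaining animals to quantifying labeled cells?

Use tamoxifen-inducible CreERT2 driven by your marker to label the cells before injury, then ask whether the label appears in regenerated fibers. Constitutive Cre would also label cells that expressed the marker during development or repair, along with all their descendants. Even with a marker that is specific in adults, a brief pulse in the early embryo can label the whole mouse.

- Obtain a validated driver and the Ai14 tdTomato reporter from a repository such as JAX. Allow about six months for approvals and breeding, and check the labeling pattern in the first reporter litter before expanding the colony. Pax7-CreERT2 makes a good positive control.

- Give double heterozygotes, aged 8 to 12 weeks, tamoxifen in corn oil at 75 mg/kg intraperitoneally for five days. Wait at least two to three weeks for clearance.

- Include separately housed, injured oil controls to measure leak. Collect baseline muscle to check labeling efficiency, specificity and that fibers start negative.

- Under anesthesia with analgesia, inject one tibialis anterior with 50 µL of 1.2% barium chloride, leaving the other uninjured. Harvest at 5, 14 and 28 days, starting with six mice per group and time point, including both sexes.

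- Fix in 4% paraformaldehyde for two hours before sucrose and freezing, because tdTomato leaks from unfixed sections. Stain 10 µm sections for laminin, your marker and nuclei.

- Count, blinded, the percentage of centrally nucleated fibers that are labeled at three or more levels, treating each mouse as one replicate.

A few fusing cells can light up a whole fiber, so labeling shows contribution. Showing that the cells are required takes ablation, for example with Rosa26-DTA.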